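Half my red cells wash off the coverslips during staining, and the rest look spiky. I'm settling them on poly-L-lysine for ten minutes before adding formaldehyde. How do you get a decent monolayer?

Fix them in suspension first, then attach them. Live red cells readily turn spiky on contact with glass or polylysine, and formaldehyde alone fixes them poorly, so a trace of glutaraldehyde helps.

1. Wash fresh cells three times in PBS at about 500 g. Adding 0.5% BSA helps restore the disc shape, but remove it with a final PBS wash.
2. Fix at 1 to 2% haematocrit in PBS containing 4% methanol-free formaldehyde and 0.0075% glutaraldehyde for 30 minutes at room temperature.
3. Wash twice, then quench with 0.1 M glycine for ten minutes and wash again.
4. Coat clean coverslips with 0.01% poly-L-lysine for 30 minutes, rinse with water and dry.
5. Settle the cells at about 0.2% haematocrit for 30 minutes in protein-free PBS, or spin them on at 200 g for three minutes.
6. Permeabilise with 0.1% Triton if needed, then block and stain. Add liquids down the side of the well and never let the cells dry.

Check a drop before and after fixing. Spikes beforehand point to old blood or hypertonic buffer, while spikes appearing afterwards mean you should remake the fixative. If cells still wash off, stain entirely in a tube and mount them at the end.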